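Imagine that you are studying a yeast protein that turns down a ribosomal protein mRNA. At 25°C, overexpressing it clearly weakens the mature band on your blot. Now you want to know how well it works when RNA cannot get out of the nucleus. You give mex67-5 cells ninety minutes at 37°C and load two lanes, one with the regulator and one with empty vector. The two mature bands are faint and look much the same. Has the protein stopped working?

You cannot tell, because your control has faded too. The nuclear exosome can destroy trapped mRNA, leaving little to repress. Protect that RNA by repeating the experiment in mex67-5 rrp6Δ. Use an empty-vector time course to harvest once old cytoplasmic message has mostly decayed, while the spliced band is still strong. Normalise to SCR1, divide the regulator signal by the matched control, and subtract from one. Evidence is thin and varies between labs, so check for yourself that the deletion restores the band, that your regulator lowers it, and that the RNA stays nuclear.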